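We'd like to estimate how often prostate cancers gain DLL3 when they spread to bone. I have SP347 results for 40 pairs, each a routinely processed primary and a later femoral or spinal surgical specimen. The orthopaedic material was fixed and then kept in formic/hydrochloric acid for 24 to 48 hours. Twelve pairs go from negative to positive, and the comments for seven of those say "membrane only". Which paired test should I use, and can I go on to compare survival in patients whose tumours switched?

Results like these come from two different preparations, since only the bone member of each pair passes through acid before staining. At your exposure times, strong acid can give negative cells a membranous SP347 signal and can weaken genuine, granular cytoplasmic staining. Processing alone could therefore mimic either a gain or a loss, and a paired test cannot separate that from biology.

Before testing anything, verify each bone specimen's treatment and reread all of them by cell compartment. Recode every membranous-only one, including those seven, as "indeterminate, possible decalcification artefact". They count as neither switchers nor stable negatives. Try to resolve them with tumour from the same operation that was undecalcified or gently decalcified by a validated process.

For now, report five supported gains, provided their cytoplasmic staining is confirmed, and seven unresolved. Flag apparent losses as possibly due to acid. Use an exact McNemar test on reliably classified pairs, state the exclusions, and postpone the survival comparison until the groups are settled. The limited cell-line evidence supplies no numerical correction.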